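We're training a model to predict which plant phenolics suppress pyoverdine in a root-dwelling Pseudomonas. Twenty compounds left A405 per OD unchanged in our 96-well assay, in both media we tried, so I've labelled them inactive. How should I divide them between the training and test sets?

Verify those labels first. Wells may limit oxygen and depress control production in either medium, hiding inhibitors. Regrow with all twenty, at their highest screened growth-neutral doses, in one-tenth-full flasks at about 180 rpm beside matched plates. Use at least three biological replicates. Divide blank-corrected A405 per OD by each format's own solvent control, and label a compound inactive only when both confidence intervals exclude meaningful change. Evidence for masking is limited to one strain, but without this check your labels mean only "inactive in microplates".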